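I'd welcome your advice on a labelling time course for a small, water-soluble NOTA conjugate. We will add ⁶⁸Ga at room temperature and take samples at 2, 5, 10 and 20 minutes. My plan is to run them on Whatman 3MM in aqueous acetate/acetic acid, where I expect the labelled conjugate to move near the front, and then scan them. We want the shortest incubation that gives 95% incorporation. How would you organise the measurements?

The natural approach is to treat everything near the front as incorporated gallium, but that could make a slow reaction look finished. In Ga-citrate analysis on paper in this buffer, free ⁶⁸Ga can appear both near the origin and near the front. Since that is the behaviour of the free gallium, it matters for your conjugate too. Experience varies between laboratories, so build a check into the first day.

1. Give generator eluate and labelled conjugate a strip each. Match the time course's paper, buffer and spotting exactly. The fast material may be a gallium acetate complex, or may reflect paper grade or spotting, and this comparison works in any of those cases.

2. Lay one scan over the other. This is the deciding step. If the eluate leaves the conjugate's region empty, carry on with 3MM. If any activity reaches that region, stop using paper in acetate for this experiment.

3. In that event, make up 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water, and run both controls again on iTLC-SG. Expect free gallium at around Rf 0.1. Ga-citrate runs at around 0.9, but your conjugate's position must come from its own strip. Use this system if the two are clearly resolved, and otherwise find one that resolves them before starting.

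4. Set a boundary between the control peaks in your chosen system, and hold it fixed for all four times. Around Rf 0.5 is suitable if the conjugate runs near the front.

5. Spot and develop each sample promptly. Work out incorporation (%) as 100 × conjugate-region counts / total strip counts.

6. Plot those values against time, and take the earliest point that reaches 95% as your incubation.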